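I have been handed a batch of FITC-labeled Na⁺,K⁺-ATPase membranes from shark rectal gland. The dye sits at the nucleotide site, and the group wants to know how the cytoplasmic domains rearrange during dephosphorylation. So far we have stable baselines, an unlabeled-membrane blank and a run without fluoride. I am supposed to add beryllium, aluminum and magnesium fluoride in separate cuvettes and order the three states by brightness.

Aluminum has to come off this list. On the labeled gastric pump, aluminum fluoride quenches FITC strongly and apparently nonspecifically, enough to bury real changes of under a tenth. Our controls would miss that, since one lacks the dye and the other lacks the complex. I will propose structural work for that state.

I will use three potassium-free cuvettes, exciting at 495 nm and reading at 515 nm. One gets 5 mM MgCl₂ and 5 mM phosphate to make true E2P. The second gets 1 mM BeSO₄ and 4 mM NaF, and the third gets 5 mM MgCl₂ and 10 mM NaF. After correcting for dilution and drift, I will calculate 100 × (plateau − baseline)/baseline and compare each analog's sign and size with E2P.

The quenching mechanism is unproven, and shark enzyme needs its own checks. I will try each mixture on free dye and denatured labeled membranes while watching pH. Aluminum returns only if a fully inhibitory dose leaves both signals unchanged.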